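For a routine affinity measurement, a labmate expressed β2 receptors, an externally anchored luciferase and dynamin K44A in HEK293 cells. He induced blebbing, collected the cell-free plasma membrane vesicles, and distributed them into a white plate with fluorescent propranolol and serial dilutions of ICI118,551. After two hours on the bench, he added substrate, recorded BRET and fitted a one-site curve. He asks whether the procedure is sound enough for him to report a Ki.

His procedure is appropriate. The reason to question a bench incubation with this ligand comes from intact cells. There, the dynamin mutant stops uptake without stopping receptor delivery, and low ICI118,551 concentrations produce a hump in bystander BRET. Delivery of extra receptor is the suspected, unconfirmed cause, and incubating on ice removes the hump.

However, he separated his vesicles from the cells before they met any ligand. They have no endosomes or secretory pathway to supply additional receptors, so the competitor cannot recruit any. There is no reason to repeat the plate cold.

He can finish in the standard way. He should make sure that he subtracted the tracer-free ratio and set tracer alone to 100%, that the highest doses reach a plateau, and that the residuals show no pattern. As in any equilibrium assay, a longer incubation should leave the midpoint unchanged. He can then apply Ki = IC50/(1 + [tracer]/Kd), taking Kd from the same vesicle preparation at the same temperature, and state both the preparation and the temperature with his result.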